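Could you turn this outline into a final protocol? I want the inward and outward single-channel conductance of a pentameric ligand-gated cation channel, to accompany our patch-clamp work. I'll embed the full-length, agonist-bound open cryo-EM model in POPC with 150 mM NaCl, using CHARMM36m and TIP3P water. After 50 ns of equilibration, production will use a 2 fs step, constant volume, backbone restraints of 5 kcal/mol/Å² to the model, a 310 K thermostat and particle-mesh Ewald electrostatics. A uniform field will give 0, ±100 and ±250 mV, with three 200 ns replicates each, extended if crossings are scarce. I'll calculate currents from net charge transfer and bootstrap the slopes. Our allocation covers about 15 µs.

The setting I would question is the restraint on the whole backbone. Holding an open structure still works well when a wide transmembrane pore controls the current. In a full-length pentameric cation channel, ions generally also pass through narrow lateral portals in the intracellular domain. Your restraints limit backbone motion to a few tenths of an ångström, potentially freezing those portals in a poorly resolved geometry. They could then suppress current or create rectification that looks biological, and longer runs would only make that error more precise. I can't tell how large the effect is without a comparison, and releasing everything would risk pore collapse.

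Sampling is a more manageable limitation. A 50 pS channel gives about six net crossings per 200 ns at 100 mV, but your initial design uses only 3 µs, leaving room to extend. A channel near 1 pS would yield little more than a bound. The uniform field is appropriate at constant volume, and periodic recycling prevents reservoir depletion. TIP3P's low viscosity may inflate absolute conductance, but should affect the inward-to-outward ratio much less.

Before choosing what to release, I would ask which other openings the restraints hold fixed, because a comparison cannot reveal a bottleneck shared by both arms. The extracellular entrance is one. Its behaviour is known only from limited computational experiments, since principles do not predict it. Side openings between subunits can carry most of the ions, yet may need 500 ns or more to loosen from a compact cryo-EM geometry. Held narrow, they can cut inward conductance severalfold.

Build as outlined, release the whole backbone gradually, and run four 1 µs replicates at zero field with the agonist weakly tethered. Follow the extracellular openings and intracellular portals until their widths level off, then select two typical later frames, rejecting any with a collapsed or dry pore. Restrain each to itself and run your five voltages, costing 6 µs. Run the deposited model as a 3 µs control, leaving about 2 µs for extensions. Bootstrap each polarity's slope separately, and expect any improvement against patch clamp to be partial.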